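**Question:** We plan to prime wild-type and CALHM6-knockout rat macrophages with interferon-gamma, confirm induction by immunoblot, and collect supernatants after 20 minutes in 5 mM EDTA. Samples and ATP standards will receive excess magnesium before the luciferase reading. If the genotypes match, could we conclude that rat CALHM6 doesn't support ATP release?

**Best answer:** EDTA inhibiting luciferase is the obvious worry, but your added magnesium covers that.

My concern is that you verify production of something that works only in one place. Any protein held up on its way can look inactive. DAAM1, for instance, barely follows a drug-induced pull to the membrane, probably because actin filaments hold it back.

Mouse CALHM6, unlike CALHM1, gives no detectable release on brief calcium removal, probably because it stays intracellular until recruited. I suspect the same in rats, so matching genotypes could hide a working channel.

Pilot the mouse conditions, preferably on resting cells. In normal calcium-containing medium, add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156, which slows ATP breakdown. Give control wells the inhibitor alone. Leave the medium unchanged for three hours at 37°C, then compare the stimulated rise between genotypes.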